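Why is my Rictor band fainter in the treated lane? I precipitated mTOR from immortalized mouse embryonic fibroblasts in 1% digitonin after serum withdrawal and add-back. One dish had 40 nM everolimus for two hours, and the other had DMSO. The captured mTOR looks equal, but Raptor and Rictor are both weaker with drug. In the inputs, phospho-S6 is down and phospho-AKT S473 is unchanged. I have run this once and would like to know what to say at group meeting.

That is the pattern to expect under your conditions. The familiar rule that brief rapalog treatment spares mTORC2 works for signaling, but it does not reliably predict an IP. Everolimus can reduce recovery of both partners within two hours. Phospho-AKT can stay put because it reflects phosphorylation, dephosphorylation and feedback in the cell, whereas your Rictor band requires an association to outlast lysis and washing.

Tell the group that you have preliminary evidence of reduced recoverable association with preserved AKT phosphorylation. Don't discard the IP or rescale the lanes to equalize Rictor. Then firm up the result:

1. Quantify each partner as (partner / precipitated mTOR in everolimus) divided by (partner / precipitated mTOR in DMSO). Continue taking both phospho-readouts from those same lysates.
2. Add a dish that stays starved. Serum add-back raises the Rictor signal by around a third, so your two lanes cannot distinguish blocking that gain from losing complexes already present.
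3. Standardize on twelve hours without serum and one hour of add-back, with drug throughout the final two hours. Binding changes can lag well behind the early AKT peak.
4. Build up to four or more matched biological replicates before quoting a size. Single Westerns resolve modest changes poorly.
5. Try the reciprocal IP or another interaction assay. Keep a denaturing readout, since native antibody detection can confuse masking with loss.
6. Test an ATP-competitive inhibitor such as Torin-1 at the lowest dose that suppresses substrate phosphorylation. These drugs can produce the opposite mismatch, with low phospho-AKT and little partner loss. That outcome would show that inhibiting the kinase is insufficient to explain your bands.

Avoid claiming that mTORC2 has stopped signaling or come apart inside the cells. It might only be more fragile during extraction, and the mechanism has not been resolved. Evidence across conditions is limited, so repeat the comparison if you change cell line, detergent or feeding.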